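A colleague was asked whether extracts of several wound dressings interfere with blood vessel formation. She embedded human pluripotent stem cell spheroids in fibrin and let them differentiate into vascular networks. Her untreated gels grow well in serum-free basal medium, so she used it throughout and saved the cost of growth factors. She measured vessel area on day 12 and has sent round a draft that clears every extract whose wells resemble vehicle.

The draft clears the extracts too soon. Added VEGF and FGF2 shift these cultures from assembly inside spheroids toward outward sprouting, while barely changing the final amount of network. A substance can spare vessels in one medium and abolish them in the other, so healthy controls do not justify omitting the factors. She should repeat days 2–12 on one plate, with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, compare each extract with vehicle in the same medium, and flag damage in either. Only that will show whether these particular extracts depend on the medium.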